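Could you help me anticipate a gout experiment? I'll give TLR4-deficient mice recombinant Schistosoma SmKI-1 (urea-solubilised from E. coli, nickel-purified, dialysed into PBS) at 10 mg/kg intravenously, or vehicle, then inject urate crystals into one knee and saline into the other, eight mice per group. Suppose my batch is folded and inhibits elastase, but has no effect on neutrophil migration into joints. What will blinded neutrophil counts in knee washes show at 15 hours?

I'll start with exposure. A 25 g mouse receives 250 µg, which in roughly 1.2 mL of plasma gives about 200 µg/mL, or 10–25 µM depending on the construct. A protein this small should be filtered by the kidneys within a few hours, so that peak is brief compared with the 15-hour response.

Could the preparation kill enough cells to mimic an anti-inflammatory effect? It would have to remove a large share of the neutrophil supply or make the mice plainly ill. A knee recruits perhaps tens to hundreds of thousands of neutrophils, against a marrow reserve of tens of millions. A folded Kunitz inhibitor has no obvious cytolytic activity, and thorough dialysis leaves negligible urea and imidazole, so I think this unlikely.

I also wonder about endotoxin from E. coli, since systemic LPS can suppress neutrophil recruitment to local sites. These mice lack the receptor responsible, though. Bacterial lipoproteins could still act through TLR2, but traces remaining after purification are unlikely to shift counts substantially.

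Finally, might TLR4 deficiency abolish the crystal response? It may weaken priming, but crystals also act through complement and IL-1 signalling supported by other priming routes, so I expect a usable influx.

I therefore predict many more neutrophils in urate knees than in saline knees, roughly tenfold or more, with no meaningful difference between SmKI-1 and vehicle. Saline knees should stay near baseline in both groups. Inhibiting elastase will not by itself lower the count if migration is unaffected.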